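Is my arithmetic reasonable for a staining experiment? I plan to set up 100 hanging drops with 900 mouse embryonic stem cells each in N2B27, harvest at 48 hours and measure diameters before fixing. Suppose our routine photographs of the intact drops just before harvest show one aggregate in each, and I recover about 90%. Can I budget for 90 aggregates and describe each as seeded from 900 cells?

Yes, you can. That arithmetic fails when a drop's cells are shared among several aggregates, as mouse embryonic stem cells ordinarily are in N2B27 drops at around this seeding number. Counting drops then understates the number of aggregates and overstates their size and evenness.

Your photographs settle the matter for this experiment. They are taken at the relevant time, before pooling could hide anything, and they show one aggregate per drop. The behaviour could vary with the line, the medium preparation or the shape of the drop, and you do not need to know the reason to trust a direct count.

Expected yield is drops × aggregates per drop × fraction recovered, which for you is 100 × 1 × 0.9 = 90. In your methods, say that you seeded 900 cells per drop and that each drop formed a single aggregate, then give the diameters you were already going to measure.

There is no correction to make or reason to change vessels. Keep your drops and order staining reagents for about 90 aggregates.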